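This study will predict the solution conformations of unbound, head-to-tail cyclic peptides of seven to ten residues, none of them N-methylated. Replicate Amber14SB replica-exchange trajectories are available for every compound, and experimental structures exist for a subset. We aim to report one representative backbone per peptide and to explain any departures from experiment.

Replicate agreement will not count as convergence, because replicates share barriers to coupled ψ flips that can persist at 455 K.

For each discrepant cluster, we will trace the differing backbone torsions over time. We will then separately raise the temperature ceiling, change the sampler and substitute Amber96 ψ parameters. Depletion at 300 K under the hotter ladder will implicate trapping. Solvent or force-field preferences will be blamed only where dominance survives reversible crossings.

Predictions will draw on four protocols, because the native cluster tends to reappear while artifacts vary. Amber96 and Amber14SB will each be run in generalized Born solvent by replica exchange (eight 1 μs replicas) and simulated tempering (10 μs, 300–500 K). After removing the initial 10%, each protocol will contribute equally many 300 K frames. Aligned backbones will be reduced to principal components covering 80% of the variance and clustered by HDBSCAN. The largest cluster's centroid will be reported.

Pooling chiefly guards against an unlucky protocol. Its support comes mostly from rigid peptides, so we will check it against our experimental subset.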